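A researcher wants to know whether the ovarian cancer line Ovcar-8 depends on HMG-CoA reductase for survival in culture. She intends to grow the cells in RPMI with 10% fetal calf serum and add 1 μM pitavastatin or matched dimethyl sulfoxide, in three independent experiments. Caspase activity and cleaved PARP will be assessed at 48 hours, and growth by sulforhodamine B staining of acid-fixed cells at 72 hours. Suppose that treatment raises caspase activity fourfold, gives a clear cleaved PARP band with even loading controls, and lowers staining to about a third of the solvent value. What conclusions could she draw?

We can start with what the readouts measure. Sulforhodamine B reports attached cellular protein, so a fall to a third could reflect slower division, death or detachment. Statins can round cells up and loosen them, so could we simply be washing away living cells? That might exaggerate the drop, but it would not produce fourfold caspase activity and cleaved PARP a day earlier. Together, those markers show apoptosis, although we cannot read the staining as meaning that two thirds of the cells died.

Next we ask whether 1 μM might kill through some other target. It is well above the nanomolar concentrations that inhibit the isolated enzyme, but that comparison overstates the excess. Serum binds much of the drug, these cells lack the liver's efficient statin uptake, and they respond by making more reductase. Flux must also fall a long way before proteins such as Rho and Rac lose their prenylation. Around 1 μM is therefore an ordinary concentration for on-target effects in cultured cancer cells. For off-target toxicity to change our answer, it would have to cause most of the death at this dose, whereas nonspecific statin effects are mainly a concern at much higher concentrations. It is an unlikely explanation here.

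So she can conclude that pitavastatin induces apoptosis and substantially reduces Ovcar-8 cell mass, and the likeliest reading is that these cells depend on HMG-CoA reductase for survival in this medium, even with serum supplying cholesterol. To confirm the target directly, we would add mevalonate, at roughly 100 to 200 μM, and expect it to suppress the apoptotic markers and restore growth. Her present results do not identify which downstream product the cells need, or establish the same dependence in tumours.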